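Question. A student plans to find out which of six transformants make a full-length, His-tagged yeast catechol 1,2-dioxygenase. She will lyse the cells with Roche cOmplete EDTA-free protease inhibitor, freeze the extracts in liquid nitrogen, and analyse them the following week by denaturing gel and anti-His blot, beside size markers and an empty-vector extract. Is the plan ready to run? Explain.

Model answer. Preserved samples will stand in for fresh ones, so we must ask what has to survive. Routine preservation can destroy a protein's function while leaving its chain in place. This misleads whenever the measurement requires a working molecule.

For this enzyme, an activity assay would be at risk. Freezing can inactivate it, and this cocktail can remove over nine tenths of its activity by an unknown mechanism. An inactive candidate would need retesting in fresh, cocktail-free lysate before anyone blamed iron loading or annotation.

Here, however, the readout is a denaturing blot. The protein will be deliberately unfolded, and the antibody recognises its tag whether or not it could cleave catechol. The plan is ready. She should keep the cocktail, freeze the extracts, and look for a band of the expected size that is absent from the control.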